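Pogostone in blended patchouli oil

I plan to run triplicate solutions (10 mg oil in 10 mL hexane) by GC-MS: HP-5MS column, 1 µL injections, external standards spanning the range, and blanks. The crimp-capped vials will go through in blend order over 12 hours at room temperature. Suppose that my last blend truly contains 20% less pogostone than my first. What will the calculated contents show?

Because injection order follows blend order, I need to consider anything that changes with time. Hexane is the most volatile thing in the vials, and losing it would concentrate the later samples. To erase a 20% deficit, though, the last vials would have to lose a fifth of their solvent, about 200 µL from a 1 mL fill. A sound crimp with a PTFE-faced septum should lose roughly a percent or less in 12 hours, and each vial stays unpierced until its turn. Pogostone is far less volatile, and hexane offers it no water, base or other reactive partner, so I expect little evaporation or decomposition.

Then I think about the surfaces. Pogostone is an acidic, enolic acylpyrone that can bind metals and active sites on glass, the liner or the column. Could those remove enough to matter? At 1 mg/mL of oil, even 1% pogostone gives about 10 µg per millilitre, which is a lot for a clean vial wall to deplete appreciably. The inlet is a more credible place for losses, but the standards take the same route, and dilute, mostly volatile oil should foul it only slowly. I would expect response drift of a few percent on a maintained instrument, well short of the difference in question. Reinjecting a mid-range standard at the end would show its size.

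I therefore expect the calculated contents to show the last blend about 20% below the first, a ratio near 0.8, give or take a few percentage points. The 12-hour wait should neither hide nor materially exaggerate the difference.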